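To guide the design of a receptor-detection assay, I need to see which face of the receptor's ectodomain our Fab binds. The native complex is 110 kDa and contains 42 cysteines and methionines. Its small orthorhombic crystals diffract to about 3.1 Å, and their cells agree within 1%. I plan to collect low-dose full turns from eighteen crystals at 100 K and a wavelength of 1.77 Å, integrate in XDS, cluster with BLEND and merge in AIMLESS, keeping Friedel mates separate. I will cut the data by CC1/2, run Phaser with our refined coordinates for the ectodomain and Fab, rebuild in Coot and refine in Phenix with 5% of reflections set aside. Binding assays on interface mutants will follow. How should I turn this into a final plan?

What I need is the position of the Fab on the ectodomain, and I already have refined coordinates for both. Molecular replacement at 3.1 Å is very likely to give me that. Eighteen crystals, a wavelength of 1.77 Å and separate Friedel mates amount to a sulfur anomalous experiment, which would supply phase information I probably do not need. The 42 sulfur positions could help confirm the model, but their signal would be weak at this resolution, and I have no unknown chain to trace.

The longer wavelength also has costs. It increases absorption errors and generally gives no advantage in useful diffraction per dose, so I risk working harder for an equal or poorer map. Cells agreeing within 1% make merging plausible, and BLEND would help with outliers, but that only shows that the large collection is feasible. With orthorhombic symmetry, one or a few crystals should give complete data, although their small size may force me to merge several.

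Model bias is unlikely to invent an entire binding face, since a misplaced component should show in the Phaser scores, packing, difference density and free R. A changed Fab elbow angle could hinder the search, but I can place the variable and constant portions separately if that happens. I could mistake a lattice contact for the epitope, yet the true interface should engage the antigen-binding loops, and the mutant binding assays will test it independently. Uncertain side chains matter little when I only need the face.

I will drop the sulfur-oriented collection and take ordinary native data near 1.0 Å at 100 K, starting with the best crystal and adding others only until the data are complete and the useful resolution stops improving. I will process with Friedel mates merged, then keep the CC1/2 cutoff, Phaser, Coot, Phenix with the 5% free set, and the interface mutants as planned.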